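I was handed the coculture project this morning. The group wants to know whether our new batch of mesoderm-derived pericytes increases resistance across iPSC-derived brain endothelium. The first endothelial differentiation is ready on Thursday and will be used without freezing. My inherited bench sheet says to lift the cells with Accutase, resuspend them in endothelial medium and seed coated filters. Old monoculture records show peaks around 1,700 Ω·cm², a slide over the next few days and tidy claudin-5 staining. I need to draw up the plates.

Above all, I must add 10 µM Y-27632 to Thursday's suspension before dividing it. ROCK inhibition helps even unfrozen cells spread into a continuous sheet, and skipping it can cost half the resistance. Pericytes can make up that deficit, so following the sheet could hand me a doubling that I would wrongly call induction. The old records don't reassure me, because stressed layers can stain well and clear 1,500 Ω·cm².

On Friday, at 24 hours, I'll put drug-free endothelial medium above and below every filter. Then the coculture inserts can go over pericytes, at roughly one per five endothelial cells. That order keeps the drug away from the pericytes.

I can't assume our donor behaves this way, as the evidence comes from one background. I'll therefore set aside some cells before adding the drug and run them alone and in coculture too. I need duplicate filters, three differentiations and seven daily readings. If pericytes beat a stable, treated monoculture, I have support for enhancement. If they merely help untreated cells catch up, I'll write "rescue."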